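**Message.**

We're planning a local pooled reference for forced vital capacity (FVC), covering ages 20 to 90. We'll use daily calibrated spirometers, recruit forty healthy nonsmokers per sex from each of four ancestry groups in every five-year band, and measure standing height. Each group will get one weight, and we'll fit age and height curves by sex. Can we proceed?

**Reply.** Combining groups under constant weights resembles a design that can mistake changing coverage for real change. On blood separation strips, for example, cutting closer to the red cells raises protein recovery although the blood is the same.

For that to happen here, group shares must vary with age. They do in GLI 2023, where Europeans, with the largest volumes, dominate the oldest data. That is probably why its FVC exceeds even GLI 2012 European predictions after about 78 in women and 91 in men, lowering percent predicted.

Your quotas give every group a quarter of every band, so there is no changing ancestry mix for the curve to absorb. Keep the single weights, fit the curves as planned, and go ahead.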